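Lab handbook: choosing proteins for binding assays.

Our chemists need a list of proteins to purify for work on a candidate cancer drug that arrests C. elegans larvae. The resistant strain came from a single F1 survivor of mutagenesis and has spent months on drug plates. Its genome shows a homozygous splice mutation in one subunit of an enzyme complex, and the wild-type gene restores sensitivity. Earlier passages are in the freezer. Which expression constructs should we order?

The natural first move is to order that subunit alone, but this could omit a protein the assay needs. Account for the original survivor first.

1. Sequence the oldest unbackcrossed passage and its parent. The survivor may have depended on two heterozygous recessive mutations. Months on drug can fix one that protects when homozygous while its lethal partner drops out, leaving a fully rescuable strain.

2. Retain heterozygous coding and splice variants, even at low fractions. An essential subunit could appear only among these calls.

3. Map, then test all remaining candidates by RNAi in drug-treated wild type. Partial depletion can reveal essential genes, although failure clears none.

4. Rebuild the splice allele. If one copy reproduces the founder's resistance, no partner is required. Otherwise, compare many double and single heterozygotes at the screening dose, balancing lethal alleles to preserve them. Partner loss is sparsely documented, so it needs this check.

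5. Order both proteins if only the double heterozygotes survive. The genetics then implicates both, and the binding assay must establish whether either contacts the drug.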